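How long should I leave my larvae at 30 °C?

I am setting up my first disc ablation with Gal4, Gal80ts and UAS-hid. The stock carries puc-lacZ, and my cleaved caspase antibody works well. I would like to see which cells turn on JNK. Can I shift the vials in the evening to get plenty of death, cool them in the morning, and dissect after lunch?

Use a shorter pulse, even though it kills fewer cells. Rear at 18 °C, give 6 h at 30 °C, and dissect after another 6 h at 18 °C. That should reveal puc-lacZ in dying cells as well as survivors.

Your plan amounts to about 16 h plus recovery. By then, many cells are far into apoptosis and have lost the reporter, probably through the death process itself. You could wrongly decide that only survivors respond. Don't skip recovery after the short pulse either, since the reporter appears hours later than active caspase.

Include discs fixed at the end of the pulse, along with discs lacking hid that went through the same shifts. If you see caspase but baseline reporter, lengthen recovery first. If you see heavy death and only labeled survivors, shorten the pulse. The timings rest on limited qualitative imaging with ptc-Gal4, so try 0, 6, 12 and 24 h of recovery with another driver.

Also mark the driver domain with GFP. Survivors inside it may be reacting to their own Hid.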